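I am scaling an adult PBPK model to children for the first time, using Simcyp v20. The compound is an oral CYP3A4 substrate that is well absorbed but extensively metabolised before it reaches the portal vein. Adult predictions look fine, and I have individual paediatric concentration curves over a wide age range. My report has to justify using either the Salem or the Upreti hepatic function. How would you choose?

Test intestinal CYP3A4 ontogeny as its own factor, crossing both hepatic functions with maturing, flat and Upreti gut curves entered by hand. Otherwise, v20 gives Salem a maturing intestine and Upreti a flat one, confounding your comparison. With high gut extraction, exposure varies almost inversely with gut activity, so a twofold overprediction could originate there.

Choose among the six runs by looking for predicted/observed exposure close to one with no age trend. Copying Upreti into the gut can remove much of an overprediction, but support is narrow and laboratories disagree, so verify it against your children's curves.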